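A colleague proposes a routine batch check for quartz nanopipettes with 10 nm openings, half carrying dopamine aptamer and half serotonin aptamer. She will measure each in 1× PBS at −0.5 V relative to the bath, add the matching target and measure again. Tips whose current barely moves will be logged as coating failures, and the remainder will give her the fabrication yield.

The resulting yield could count working sensors as failures. Her voltage samples the high-current branch, while both coatings respond on the low-current branch at positive bias. There, dopamine brings the current down and serotonin brings it up, although their charges match.

She should record complete sweeps from −0.5 to +0.5 V in repeated blanks and a few standards, including scrambled-sequence controls. For each tip, she should note the direction and divide the current change by the blank current. Base acceptance on a sequence-specific trend at +0.5 V that exceeds blank drift.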